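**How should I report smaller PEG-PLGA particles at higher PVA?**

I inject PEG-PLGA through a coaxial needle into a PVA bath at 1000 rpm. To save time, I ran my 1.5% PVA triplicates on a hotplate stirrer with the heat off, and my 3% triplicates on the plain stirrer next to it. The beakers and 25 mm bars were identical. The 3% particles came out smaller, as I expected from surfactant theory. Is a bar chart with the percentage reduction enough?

**Accepted answer**

You can plot the sizes, but the caption must say that PVA and stirrer both differed. Switching stirrer models at an unchanged rpm can move the mean by around a third, which may be more than doubling PVA does. Agreement with theory cannot tell you which one acted.

You may be tempted to reply that diameter scales roughly as 1/rpm, so one motor would have to be off by hundreds of rpm. That doesn't clear the equipment. The setting does not measure delivered agitation, which coupling and plate design may also affect. Your triplicates can't clear it either, since each set carries one machine's bias.

Swap the plates and make three more batches per concentration, keeping the needle, beakers and bars. Fit log(mean diameter) = PVA + stirrer + interaction to the twelve batch means. If higher PVA reduces size on each stirrer, you have your claim. If the reductions differ, quote both.

Few data exist on how much models disagree, so yours might match well. The swap will tell you. Next time, run the whole series on one plate.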